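A mouse geneticist would naturally assume that a kidney gene-deletion tool spares the skeleton if a leg bone tests negative. Yet one such tool, γGT-Cre, can also act in the spine, which has a different embryonic origin. Deformities possibly caused there get blamed on the kidney. Specificity extends only as far as anyone has looked.

**Exercise**

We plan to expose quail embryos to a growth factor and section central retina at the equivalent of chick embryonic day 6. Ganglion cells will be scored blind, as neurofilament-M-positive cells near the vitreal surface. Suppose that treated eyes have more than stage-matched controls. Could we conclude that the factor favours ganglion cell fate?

**Solution**

One label defines the cell type, with nothing to show that it is exclusive here. Any other population carrying it will be added to the total.

The antibody corresponds to the kidney tool, and other young neurons to the untested spine. In chick, precursors of every retinal neuronal class transiently express neurofilament-M and the related marker RA4. Position is no safeguard, since amacrine and horizontal precursors also move vitreally. Suspect the same in quail, where a general rise in neurogenesis could pass for a change of fate.

The conclusion therefore needs a different count. Through about day 6, the chick method is to score Islet1-positive, Prox1-negative nuclei. At day 6, or if the factor hastens development, also exclude cells containing choline acetyltransferase, because the first cholinergic amacrine cells pass that rule. Validate this in both quail groups: the counted cells should lack the amacrine marker AP2α and largely carry the ganglion cell marker Brn3a.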